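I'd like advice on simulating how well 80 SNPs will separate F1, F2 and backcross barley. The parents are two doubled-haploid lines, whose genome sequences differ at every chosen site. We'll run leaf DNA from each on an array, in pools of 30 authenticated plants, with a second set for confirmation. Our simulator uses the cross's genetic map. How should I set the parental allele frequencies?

Linkage would be most people's first concern, but your simulator already handles it through the map.

What catches my eye is pools being confirmed by pools, since a repeated method repeats its omissions. In outbred populations, pooled array readings can exaggerate divergence, possibly because uncommon shared alleles disappear from every pool alike. There you would measure the inflation using individuals, soften the apparently fixed frequencies and shift the parents toward each other.

For that to happen, though, the parents must share some variation that the measurement can understate. Doubled haploids are homozygous, and sequencing establishes that yours carry different alleles at all 80 sites. There is no rare shared allele to lose, and panel Fst is already 1.

Set each marker to 0 in one parent and 1 in the other, and simulate your crosses from those values unchanged.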